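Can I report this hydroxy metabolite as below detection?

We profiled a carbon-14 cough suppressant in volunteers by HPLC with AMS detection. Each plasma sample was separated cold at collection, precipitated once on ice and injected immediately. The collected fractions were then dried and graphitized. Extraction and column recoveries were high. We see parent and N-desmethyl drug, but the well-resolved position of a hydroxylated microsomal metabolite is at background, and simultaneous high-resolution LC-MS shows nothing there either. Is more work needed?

You can report it as below the detection limit at the times sampled.

A missing peak deserves suspicion when plasma has been through rounds of extraction, evaporation and reconstitution before chromatography. A fragile hydroxylated metabolite can turn into the N-desmethyl compound along the way. All the radioactivity is still there, so recovery gives no warning, and LC-MS of the same extract agrees with the misleading profile. The remedy in that situation is to examine fresh plasma promptly after a single cold precipitation.

Your samples were prepared that way from the start. They had no storage period or lengthy workup ahead of the column, and your LC-MS has already looked at minimally handled material. The drying and graphitization came after separation, when a chemical change could no longer shift label from one metabolite's fraction to another's. An extra gentle preparation would just duplicate what you did.

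Go ahead with the usual table. Give the detection limit, describe the sample handling, and report the N-desmethyl peak as measured.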